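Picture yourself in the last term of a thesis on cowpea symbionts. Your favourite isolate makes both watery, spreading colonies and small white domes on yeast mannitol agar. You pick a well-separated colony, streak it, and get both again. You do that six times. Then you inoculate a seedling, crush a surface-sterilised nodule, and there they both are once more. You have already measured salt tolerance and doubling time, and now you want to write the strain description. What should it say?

For now, it should say "two colony types, purity unresolved." You would like to write that one strain has two forms, but that assumes each colony began as one cell. Two organisms can travel across the agar together, probably in a clump, and found a beautifully isolated colony. Six streaks can simply carry the pair along six times. Nor does the plant settle it, since a bacterium that cannot nodulate can share a nodule with one that can.

So first, fingerprint at least three independent cultures by BOX-PCR. Marked disagreement suggests a mixture. One wandering band tells you little.

Second, and this is the step that matters most, break the colony apart. Suspend it in buffer with sodium deoxycholate and vortex at maximum speed for five full minutes. I cannot give you an established concentration, so try a dilute series and a tube without detergent. Choose a level that both types survive, because killing one looks just like purification.

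Third, plate dilutions, wait at least a week, and pick several colonies of each type. Fast growers appear in about two days, but bradyrhizobia need five or more.

Fourth, check that each line keeps one appearance and one reproducible fingerprint.

Fifth, put each line on cowpea alone, leaving some plants uninoculated. A pure nodulator should return only its own type. Keep any line that fails to nodulate, as it may be the companion.

Sixth, sequence the 16S rRNA gene, supported by housekeeping genes or MALDI-TOF. Compare fingerprints too, since partners can share a species name, and check surprising nodulators for nodC and nifH.

If the lines breed true and differ genetically, describe two strains and redo your salt and growth measurements. If they match, and especially if dispersed cells still give both forms, consider dimorphism. The evidence is too thin to say which outcome is commoner, or whether vortexing alone would do. Your detergent-free tube lets you check that last point for your isolate.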